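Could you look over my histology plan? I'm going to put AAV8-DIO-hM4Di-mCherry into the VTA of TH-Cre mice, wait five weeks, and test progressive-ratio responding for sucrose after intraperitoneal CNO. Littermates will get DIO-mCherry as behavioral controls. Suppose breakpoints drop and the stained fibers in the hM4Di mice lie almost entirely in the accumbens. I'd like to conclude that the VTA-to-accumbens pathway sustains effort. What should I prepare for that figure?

The customary figure presents receptor staining as the map of inhibited outputs, but that can leave outputs off the map. In these mice, hM4Di-mCherry can look largely confined to ventral striatum when plain mCherry labels much more widely. Intraperitoneal CNO reaches the cell bodies, so an axon needs no visible receptor to lose its drive.

Your littermates can supply the projection map, provided their serotype, promoter, titer, injection and five-week wait are comparable. Take several brains from each group, stain matching midbrain and striatal levels together, and keep the microscope settings fixed. Judge dorsal striatal label against counts of labeled VTA and nigral cells, since extra fibers might come from extra neurons.

If different populations are labeled, co-express a distinguishable cell filler with hM4Di before interpreting the fibers. If cells and fibers both match, keep your planned map. If the cells match and mCherry spreads further, show both maps and write that inhibiting these VTA neurons lowers breakpoint, with the wider striatal territory potentially involved.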